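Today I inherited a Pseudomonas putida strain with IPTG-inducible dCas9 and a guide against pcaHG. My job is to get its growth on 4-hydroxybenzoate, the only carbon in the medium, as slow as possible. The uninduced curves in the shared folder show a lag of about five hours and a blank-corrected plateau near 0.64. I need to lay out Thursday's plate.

My instinct is to add IPTG at inoculation, but that might favor poorly repressed cells as the culture leaves lag. Letting growth start first could bring the minimum rate down almost twofold further. I'll dose when ln(OD) turns linear, while corrected OD is still under 0.64 / 8 = 0.08. That leaves three doublings to dilute existing enzyme. Since the benefit isn't established for this guide, neighboring wells get IPTG at time zero. I'll compare their lowest sliding-window slopes of ln(OD), checking both against induced non-targeting cells at matching density.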